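How can a real event leave no trace in an accurate measurement? When a nuclease cuts ribosomal DNA in human cells, the ends are first trimmed mainly in cells that are copying, or have copied, their DNA. Other cells catch up within hours, possibly because cutting recurs, so late fixation hides the difference.

Rapamycin can slow seedling roots for a day or two and then lose its hold, perhaps by precipitating. Final root length makes the plants look barely sensitive. In both cases, the evidence fades while the experimenter waits.

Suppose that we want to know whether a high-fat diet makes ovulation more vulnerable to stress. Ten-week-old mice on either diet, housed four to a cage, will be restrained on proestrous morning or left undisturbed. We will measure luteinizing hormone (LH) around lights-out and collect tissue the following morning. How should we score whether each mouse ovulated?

Here too, hours pass unobserved after a treatment, long enough for a prompt response to come and go. The fleeting sign is the presence of oocytes in the ampulla, the oviduct segment where they first gather. Flat evening LH and an empty ampulla do not establish failure, because some stressed mice with both have oocytes further down, apparently from early ovulation. Opening only the ampulla would exaggerate blockade, and could turn a dietary difference in timing into one in ovulation rate.

The cells and roots need earlier observations. Oocytes, however, merely move, so the same morning's tissue can still reveal them.

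Collect both oviducts intact, with ovary and a little uterus, 16 to 17 hours after the expected LH peak. Confirm that controls have cumulus-enclosed oocytes in swollen ampullae. Wherever an ampulla is unswollen or empty, tease open the entire oviduct in buffered saline. Record number and position, and score "no ovulation detected" only when both fully searched oviducts are empty.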